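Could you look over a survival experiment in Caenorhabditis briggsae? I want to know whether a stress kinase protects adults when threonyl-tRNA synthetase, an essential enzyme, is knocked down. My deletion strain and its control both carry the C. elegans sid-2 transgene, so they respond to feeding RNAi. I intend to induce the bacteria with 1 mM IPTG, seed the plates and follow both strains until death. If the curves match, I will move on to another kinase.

Add a 0.25 mM arm before you let matching curves decide anything. In adult C. elegans on RNAi against another synthetase gene, rrt-1, gcn-2 mutants and wild type die about equally early at 1 mM. At 0.25 mM, the mutants live around 10% less than wild type. Your rule would throw out that protective gene. Carrying this over to your species, clone and kinase is an extrapolation, so I would run both doses.

First, grow the synthetase clone and the empty-vector strain, and split each culture. Induce one half with 0.25 mM IPTG and the other with 1 mM. These are the concentrations in the liquid culture, before seeding.

Second, put synchronized adults of both genotypes on all four preparations at the same time. That makes eight groups, and each needs about 100 worms divided among several plates. Score them on one schedule, and transfer them to matching fresh plates as needed to keep them apart from their progeny.

Third, divide each strain's mean lifespan on RNAi by its mean on empty vector at the same dose. This keeps a deletion that shortens normal life from passing as one that sensitizes worms to the knockdown. Subtract the mutant's ratio from the control strain's ratio to get the gap at each dose.

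Fourth, inspect the curves. If both strains die early and together at 1 mM, look to the lower dose before judging the kinase. Don't abandon that dose just because the worms still die young. In C. elegans, krs-1 RNAi at 0.25 mM takes away upwards of two-fifths of wild-type lifespan and still distinguishes gcn-2 mutants.

Finally, repeat with fresh cultures. Make 0.25 mM your working dose if it reliably separates the strains better, and move to the next kinase only if neither dose shows a reproducible gap.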